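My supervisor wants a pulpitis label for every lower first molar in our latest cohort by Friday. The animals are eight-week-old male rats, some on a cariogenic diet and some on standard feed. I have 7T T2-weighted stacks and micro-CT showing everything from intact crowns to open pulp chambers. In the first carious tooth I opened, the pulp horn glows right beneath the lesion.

I cannot count that glow as pulpitis, since nearly every sound molar has it too. Peak intensity will not separate the unexposed teeth either. I will stage lesions on micro-CT, learn the normal horn outline from our sound teeth, and trace the signal through adjacent slices. Horn-only brightness gets labeled indistinguishable from normal, leaving early pulpitis to histology. Brightness extending further through the coronal pulp suggests spreading inflammation, and a dark pocket at an exposure suggests severe inflammation. Accuracy is unestablished, so I will check my labels on reserved sound teeth and matched sections.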